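A protein can seem rare simply because the spot used to detect it is obstructed. The lipid carrier ApoE reads low with one antibody when decorated with sialic acids, which possibly cover the binding site. Secreted ApoE carries more of these sugars, so secretion is underestimated on every repeat.

Similarly, mouse TMC1 can reach the cell surface yet react poorly with a biotin label, probably because its external lysines are against the membrane or otherwise engaged. Better-labelled relatives then seem better delivered. Both comparisons are biased against the less accessible form.

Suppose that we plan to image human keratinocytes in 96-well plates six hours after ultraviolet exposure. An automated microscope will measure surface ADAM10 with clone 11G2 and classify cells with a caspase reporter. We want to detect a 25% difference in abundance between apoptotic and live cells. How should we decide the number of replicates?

Here again, a single site must represent the whole protein in two states. Apoptosis exposes phosphatidylserine, which distinguishes one group as ApoE's sugars do, and may leave the site against the membrane, as proposed for TMC1. Replication could merely make a false decrease more convincing.

Apoptotic T cells become almost invisible to 11G2 while their ADAM10-dependent shedding rises, probably because that lipid brings the epitope too close to the membrane. Keratinocytes may do likewise, so this clone alone cannot settle abundance. Schedule a pilot first. Validate an antibody against another extracellular epitope using knockout cells and denaturing blots of surface-biotinylated, sorted populations. Compare its background-subtracted apoptotic-to-live ratio with that of 11G2, which should be much lower if masking occurs. Then calculate replicate numbers from the validated reagent's variation between independent cultures.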